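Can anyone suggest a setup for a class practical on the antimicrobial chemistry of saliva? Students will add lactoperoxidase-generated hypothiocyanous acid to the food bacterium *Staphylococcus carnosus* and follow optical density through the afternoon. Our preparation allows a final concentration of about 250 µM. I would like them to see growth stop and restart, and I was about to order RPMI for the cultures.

Try LB before ordering for the whole class. Rich broth sounds likely to quench the oxidant, but *S. aureus* COL pauses for around one to two hours at 135–250 µM in LB and scarcely slows in supplemented RPMI. That pattern is unexplained and may not extend to your species. Grow yours to equal density in both media, add your maximum dose from one fresh batch, and follow OD for four hours alongside volume-matched buffer controls. Use whichever medium gives a clear pause and recovery. If neither does, check the stock.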